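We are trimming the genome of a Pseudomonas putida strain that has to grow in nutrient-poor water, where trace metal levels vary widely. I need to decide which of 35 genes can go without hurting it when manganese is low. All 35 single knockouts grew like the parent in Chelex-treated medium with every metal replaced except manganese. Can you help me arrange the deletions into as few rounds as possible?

Hold the deletions, because your medium has not shown these genes to be dispensable. Just 1 µM iron can cover a manganese-related defect that would emerge in poorer water. This is documented in another species, so check yours.

Preculture and regrow the knockouts without manganese, iron or zinc, alongside separate 1 µM add-backs and all three together. Keep any gene whose knockout trails the parent before the plateau and recovers with manganese, even if iron also works. Confirm specificity with calprotectin versus its variant that cannot bind manganese. Then group the remaining deletions, retesting after each round.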